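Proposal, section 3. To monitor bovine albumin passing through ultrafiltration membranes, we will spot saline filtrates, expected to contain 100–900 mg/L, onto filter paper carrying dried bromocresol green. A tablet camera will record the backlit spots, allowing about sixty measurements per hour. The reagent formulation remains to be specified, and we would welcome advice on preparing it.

Review. The open choice is a formulation for a dry format, and the temptation will be to take one from solution chemistry. Indicator constants measured in liquid are an unreliable guide here, as a moistened spot's pH may depart from the stock's. Choosing the familiar pH 4 to keep your blank yellow would sacrifice half to two-thirds of the attainable slope, and small membrane leaks could go unnoticed. The loss is known from practice, and its cause is still open.

Please specify 2.5 mM dye in 10 mM citrate at pH 5. Budget one session for triplicate standards at pH 4, 5 and 6, read in the red channel at 15 minutes, and select on slope, detection limit and linear range. Although pH 6 may be steeper still, it is unlikely to cover your range. Test any increase in buffer strength before adopting it, since 50 mM weakens the response and 100 mM curves it.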